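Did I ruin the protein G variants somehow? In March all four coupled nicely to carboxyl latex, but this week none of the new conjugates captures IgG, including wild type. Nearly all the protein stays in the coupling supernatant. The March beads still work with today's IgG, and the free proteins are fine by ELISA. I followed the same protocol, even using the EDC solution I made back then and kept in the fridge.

Your proteins are fine, and the stored EDC solution is almost certainly the culprit. EDC hydrolyses in water and won't survive weeks or months in the fridge. Without activation, the protein stays in the supernatant, just as you're seeing, wild type included.

For the next attempt:

1. Let the EDC powder reach room temperature before opening it. If it's sticky or clumped, use a new bottle.
2. Wash the beads into 50 mM MES, around pH 6, at about 1% solids. Keep Tris, glycine, acetate, azide and carrier protein out of the reaction.
3. Dissolve the EDC immediately before use, along with sulfo-NHS if you use it. Your March amounts should work; about 5 mg/mL of each for 15 to 20 minutes is also a reasonable starting point.
4. For a two-step coupling, wash quickly, add protein straight away in your March coupling buffer, and mix for two hours at room temperature.
5. Save the supernatant, then quench, block and wash as before.

Try wild type alone first, comparing fresh EDC with the old solution and using the March beads as your positive control for IgG capture. That should settle it in an afternoon without spending your variants. If you measure unbound protein, use a gel or Bradford assay, since released NHS interferes with A280 and BCA readings.

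If fresh solution also fails, suspect damp powder and try unopened EDC and sulfo-NHS. Next, remake the MES and check its pH, and desalt the proteins if their storage buffer has changed since March. Only then would I try another bead lot.

Once it's working, weigh the EDC into dry, single-use portions and store them with desiccant at −20 °C. Remake this week's conjugates from fresh beads, since any that have been blocked will couple poorly.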